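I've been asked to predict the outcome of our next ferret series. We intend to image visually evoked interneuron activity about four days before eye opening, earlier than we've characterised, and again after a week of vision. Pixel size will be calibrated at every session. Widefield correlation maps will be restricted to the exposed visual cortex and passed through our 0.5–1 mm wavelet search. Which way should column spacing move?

A change of magnification between sessions is what everyone will ask about, and the calibration disposes of it. I keep returning to something else, which is that we are carrying a measuring tool into conditions where its target may not be present. A tool that reports the closest match cannot come back empty-handed. Offered nothing but a raised area and its margin, it probably measures something about the margin.

Our early responses may well be correlated over all the exposed cortex, leaving the edge of the analysis region as the main feature. I couldn't deduce the direction of the error from that alone, but uniform ferret maps are known to fit long in this search range, around 0.9 mm, while real columns sit nearer 0.8 mm. So I expect the number to fall with age. It would look just like columns moving closer together, even if the actual change were from widespread to modular responses.

The prediction worth writing down is therefore how each age compares with a map that has no columns. I can't borrow 0.9 mm as that baseline, because it rests on limited evidence and may depend on the pipeline. For each animal and session, I'll fill the analysis region with a constant correlation and run the same search. I'll test real against uniform wavelengths across animals and give the confidence interval of the paired difference. The older maps should separate, and the younger ones may not. Unless both separate and show repeating patches, I won't call the fall a change in spacing.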